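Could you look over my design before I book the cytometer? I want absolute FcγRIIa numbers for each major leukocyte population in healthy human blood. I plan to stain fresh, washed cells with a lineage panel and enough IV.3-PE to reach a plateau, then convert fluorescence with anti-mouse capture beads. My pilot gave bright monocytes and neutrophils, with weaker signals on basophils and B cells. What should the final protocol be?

Your main addition should be an FcγRIIb block in every measurement tube. At plateau concentrations, IV.3 also binds FcγRIIb, which probably explains the B cell signal and can substantially inflate basophil counts. Monocytes and neutrophils should be little affected. Using less antibody would simply undercount FcγRIIa.

1. Hold cells on ice in azide-containing buffer and add a validated Fc block, such as Human TruStain FcX. This limits Fc-mediated binding but leaves the cross-reaction intact.
2. Incubate with 10 µg/mL unlabeled 2B6, the aglycosylated N297Q variant, for about 15 minutes.
3. Leave it in, add IV.3-PE and your panel for about 20 minutes, and wash cold.
4. Stain beads at the same IV.3 concentration each run, having confirmed saturation on both beads and cells.
5. Fit log capacity against log fluorescence, convert your signals, subtract the converted fluorescence-minus-one background, and report antibody-binding sites per cell.

Not all laboratories see the same cross-reactivity, so include an unblocked comparison. Blocking should leave monocytes steady and B cells nearly negative. If B cells stay positive, increase 2B6.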